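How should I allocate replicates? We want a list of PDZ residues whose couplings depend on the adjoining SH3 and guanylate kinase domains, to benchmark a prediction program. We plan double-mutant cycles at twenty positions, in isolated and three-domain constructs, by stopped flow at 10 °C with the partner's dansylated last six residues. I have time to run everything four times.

Before spending it all on repeats, notice that every repeat uses the same fragment of a larger partner. Coupling is a property of the entire complex, so repetition sharpens a number without showing how much it depends on the fragment chosen.

Your list could therefore credit the adjoining domains with differences that also require that hexapeptide, and penalize a program for missing them. Strong distal couplings can vanish with a longer peptide of similar affinity, leaving the two maps more alike. The evidence is narrow and the cause unknown, so your domain needs its own check.

Schedule a natively extended peptide, say fifteen residues, before the extra repeats. Use both constructs and the same mutations, covering at least your candidate residues and a few near-zero controls. For each peptide, subtract the isolated coupling from the three-domain coupling and propagate the errors. Then repeat several complete cycles: with standard deviations near 0.1 kcal/mol per coupling, differences below 0.2–0.3 kcal/mol are unconvincing. Put differences that persist with both peptides in the benchmark, and list the others as specific to one ligand's complex.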